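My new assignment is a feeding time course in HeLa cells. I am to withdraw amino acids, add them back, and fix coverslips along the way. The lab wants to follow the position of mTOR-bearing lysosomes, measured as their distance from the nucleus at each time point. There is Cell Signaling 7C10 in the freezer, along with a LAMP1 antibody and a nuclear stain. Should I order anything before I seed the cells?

The choice of mTOR antibody would worry me if I were mapping all of the protein's destinations under stress. In HeLa cells treated with arsenite, 7C10 picks out late endosomes and lysosomes and another antibody picks out stress granules, so that question calls for a reagent for each pool.

My readout, though, is the position of lysosomes that carry mTOR. Those are exactly the structures 7C10 stains, and with LAMP1 it shows them clustering and dispersing again. A pool somewhere else would not alter their distance from the nucleus.

So the ordinary design holds. I'll fix and permeabilize every time point the same way, co-stain with 7C10 and LAMP1, and keep the microscope settings constant. In each cell I'll find the spots positive for both, measure how far they lie from the nucleus, and compare fed, starved and refed cells. My legend will say that this is lysosomal mTOR detected with 7C10, and my conclusions will stay with that pool. There is nothing to order, so I'll seed the cells.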